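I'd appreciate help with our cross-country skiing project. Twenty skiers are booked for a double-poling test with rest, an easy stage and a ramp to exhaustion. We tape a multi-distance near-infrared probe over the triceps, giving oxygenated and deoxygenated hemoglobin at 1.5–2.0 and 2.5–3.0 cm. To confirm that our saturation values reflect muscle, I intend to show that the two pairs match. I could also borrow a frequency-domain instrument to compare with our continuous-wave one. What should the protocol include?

The most important addition is a measurement of the fat under the probe. Your instrument works from the slope of log amplitude against distance, which largely removes thin absorbers such as skin pigment. Fat is thick enough to form part of what both pairs sample. Its saturation is close to muscle's at rest and moves less with exercise, so both pairs can miss a similar share of the fall. A second instrument would look through the same fat.

1. Measure adipose thickness at the exact probe site in every skier, however lean. Use ultrasound, or calipers, remembering that a skinfold is a double layer.
2. For each pair, add the oxygenated and deoxygenated signals, which include myoglobin: HbT = HbO + HbR. Then calculate SmO2 = 100 × HbO/HbT.
3. Subtract SmO2 at exhaustion from SmO2 during easy poling. Avoid the resting baseline, since starting to move may alter tissue geometry as well as blood flow.
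4. Calculate 100 × (HbT_long − HbT_short)/HbT_short. The longer pair reaches deeper, and muscle is richer in hemoglobin than fat, so a positive value points to layering even when saturations match.
5. Plot each skier's fall against thickness and fit fall = a + b × thickness separately for each pair. Report b with its confidence interval. This is your main test, and a negative slope supports dilution.
6. Check whether sex or fitness could account for the slope. With twenty skiers, or a narrow spread of thickness, a flat line cannot rule dilution out.

If falls shrink as fat thickens, describe them as probably attenuated and account for thickness whenever you compare skiers. If the pairs match, say only that choosing between them mattered little. The evidence for this effect is limited and correlational, and comes from the thigh, so your own triceps plot matters. Without a muscle-only reference, it will give you neither the absolute underestimate nor a correction factor.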